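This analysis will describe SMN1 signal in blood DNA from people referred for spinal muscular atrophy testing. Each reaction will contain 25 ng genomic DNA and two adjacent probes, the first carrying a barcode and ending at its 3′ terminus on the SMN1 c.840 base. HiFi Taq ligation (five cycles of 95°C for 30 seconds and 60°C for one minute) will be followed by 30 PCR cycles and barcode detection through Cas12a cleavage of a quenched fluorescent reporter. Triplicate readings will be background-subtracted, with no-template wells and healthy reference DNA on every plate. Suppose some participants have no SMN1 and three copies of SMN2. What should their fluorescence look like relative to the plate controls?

Ligation genotyping relies on a known base difference at the probe junction and on competing sequences not being in overwhelming excess. Blood DNA meets both conditions here. SMN1 has C at c.840 and SMN2 has T, so the probes bind both genes, but SMN2 leaves a mismatch at the 3′ end of the nick, where Taq ligase discriminates best.

Some ligation on SMN2 could still occur, and PCR would copy that product as efficiently as a correct one. However, 25 ng of DNA contains roughly 11,000 SMN2 copies in these participants, compared with 7,500 SMN1 copies in a two-copy reference. This is very different from seeking a rare mutation among a thousandfold excess of normal sequence. With a high-fidelity ligase at 60°C, mismatch ligation of roughly a few tenths of a percent or less would leave these samples with hundreds of times less product. The five ligation cycles accumulate both products about linearly and do little to narrow that gap.

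PCR plateau and reporter depletion could narrow it by holding the reference at a ceiling while weak signals rise. That readily blurs a twofold difference, but erasing one of several hundredfold would require heavily overdriven amplification and detection. A small residual signal is more likely.

Participants with no SMN1 and three SMN2 copies should therefore read close to the no-template wells, near zero or slightly above after subtraction, and far below the healthy reference. Because failed DNA also reads low, a diagnostic call would need confirmation that the sample amplifies.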